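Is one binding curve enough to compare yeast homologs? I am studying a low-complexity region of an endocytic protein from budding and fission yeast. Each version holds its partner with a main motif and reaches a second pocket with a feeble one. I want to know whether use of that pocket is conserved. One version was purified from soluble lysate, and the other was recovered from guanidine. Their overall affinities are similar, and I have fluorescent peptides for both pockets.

No, because those curves may mostly report the main motifs. Your comparison also mixes a species difference with a purification difference. Guanidine can disrupt local structure that holds two motifs in register, and removing it does not guarantee recovery. Overall binding could shift only a little while pocket competition falls by an order of magnitude or more.

First, purify both homologs from cold lysozyme lysates, with no denaturant or heating, even if one yields very little. Do the same for versions lacking the feeble motif or carrying a dead anchor.

Next, measure each fluorescent peptide's affinity for its partner batch, displace it with the matching fragment, and fit a competition constant from the polarization. Compare that with the fragment's overall dissociation constant, measured without washes. Similar values, together with weaker binding by the deletion, support cooperative use of the pocket in that species.

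There is little evidence on how general this sensitivity is. You can check yours by running the guanidine batch against its native counterpart, after verifying that both are full length by mass.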